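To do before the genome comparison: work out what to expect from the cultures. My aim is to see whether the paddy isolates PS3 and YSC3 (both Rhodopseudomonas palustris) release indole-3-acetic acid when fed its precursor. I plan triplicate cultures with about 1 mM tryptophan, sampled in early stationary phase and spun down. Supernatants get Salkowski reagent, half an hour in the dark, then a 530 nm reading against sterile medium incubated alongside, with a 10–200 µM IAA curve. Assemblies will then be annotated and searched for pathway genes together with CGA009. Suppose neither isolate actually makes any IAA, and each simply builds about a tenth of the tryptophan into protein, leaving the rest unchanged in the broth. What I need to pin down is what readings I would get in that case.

Salkowski reagent uses ferric iron in strong acid to oxidise IAA to a pink product that absorbs near 530 nm. It is not fully specific, so the question is whether the large amount of leftover tryptophan could pass for IAA. At about 1 mM, the precursor is a hundred times more concentrated than my lowest standard.

Tryptophan gives far less colour at this wavelength than IAA does, mole for mole. More decisively, the blank is the same tryptophan-containing medium, incubated alongside the cultures. Whatever colour comes from the precursor, the other ingredients or their breakdown during incubation is therefore subtracted. The blank will hold about 1,000 µM tryptophan and the supernatants about 900 µM, so the difference is a deficit of roughly 100 µM of a weakly reacting compound. That can only push the corrected reading slightly downwards. For illustration, if tryptophan gave 1% of the IAA response, the shift would equal about minus 1 µM IAA.

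A false positive would require the cells to release something else that reacts, such as indole-3-pyruvate or indole-3-acetamide. In the case I am considering, the consumed tryptophan goes into protein and the rest stays unchanged, so those products are absent. The protein leaves with the pellet, as do the cells' membrane-bound photosynthetic pigments.

For both PS3 and YSC3, I should therefore see no pink colour beyond the sterile control, with blank-corrected A530 values at about zero or marginally negative. The triplicates should scatter around that level, well below the 10 µM standard, while the IAA standards develop colour normally. I would record both isolates as having no detectable IAA, below the lowest standard of 10 µM.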